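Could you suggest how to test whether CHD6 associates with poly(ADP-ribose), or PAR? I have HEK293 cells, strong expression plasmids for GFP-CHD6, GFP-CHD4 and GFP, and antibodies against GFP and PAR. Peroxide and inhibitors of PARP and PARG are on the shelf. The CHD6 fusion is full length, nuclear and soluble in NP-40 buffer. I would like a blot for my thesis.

Extraction is the usual headache with chromatin proteins, but yours is soluble. Think instead about where the ligand will come from. When an overexpressed protein dampens the response that generates its partner, precipitating it can reveal nothing despite good binding. With your materials, the tempting route is peroxide followed by a GFP precipitation, and that could make you dismiss a real association.

Excess CHD6 strongly suppresses peroxide-induced PAR, and a PARG inhibitor cannot save what was never made. Confirm this by comparing total PAR in fusion and GFP cells after an hour in 5 µM PARG inhibitor, with or without 1 mM peroxide. If induction collapses, order biotin-PAR and immobilize it on streptavidin-agarose. Lyse untreated cells with both inhibitors, rotate 2 mg of extract with 5 µL of beads for two hours at 4°C, wash, and blot for GFP. Run biotin-only beads alongside, with GFP-CHD4 as your positive control and GFP as your negative.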